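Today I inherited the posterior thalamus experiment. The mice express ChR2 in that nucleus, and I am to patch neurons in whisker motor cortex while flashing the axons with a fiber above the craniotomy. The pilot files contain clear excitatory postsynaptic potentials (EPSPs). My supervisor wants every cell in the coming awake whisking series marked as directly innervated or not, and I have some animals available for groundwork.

An EPSP alone proves little, because a neighboring cell could be passing the signal along. Onset time would suit awake recordings, but I need an independent test to tell me where to draw the line.

My slice training suggests tetrodotoxin (TTX) followed by 4-aminopyridine to bring release back. In the living brain under strong light, however, direct responses outlast TTX anyway, so I can skip the convulsant.

The groundwork will be about 15 cells. For each, I will time the EPSP using 20 mW, 2 ms flashes in a 400 µm spot, apply 1 mM TTX topically, confirm that I cannot drive spikes with current, and retest. Anything weaker might leave deep circuits active. Responses that persist count as direct. I will confirm in a subset that 20 mM NBQX with 30 mM AP5 removes them, and look for stray ChR2-positive cortical somata afterward.

I expect the direct group's original onsets to fall below roughly 5 ms. Whichever cutoff fits best goes into the whisking series, with the fiber settings fixed. Substantial overlap would mean continuing with TTX.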